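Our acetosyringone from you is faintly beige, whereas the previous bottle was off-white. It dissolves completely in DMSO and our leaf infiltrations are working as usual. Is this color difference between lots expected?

Yes, a shift from off-white to faintly beige is normal between lots of acetosyringone. It is a phenolic compound, and traces of oxidation products can tint the powder without affecting its performance. Since it dissolves completely and your infiltrations are working, carry on at your usual concentration.

Keep the bottle tightly closed, dry and away from light at the temperature on the label, and if it is stored cold, let it warm before opening. DMSO stocks keep best in small aliquots at -20°C. If you need the appearance specification for your records, check the lot's certificate of analysis.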